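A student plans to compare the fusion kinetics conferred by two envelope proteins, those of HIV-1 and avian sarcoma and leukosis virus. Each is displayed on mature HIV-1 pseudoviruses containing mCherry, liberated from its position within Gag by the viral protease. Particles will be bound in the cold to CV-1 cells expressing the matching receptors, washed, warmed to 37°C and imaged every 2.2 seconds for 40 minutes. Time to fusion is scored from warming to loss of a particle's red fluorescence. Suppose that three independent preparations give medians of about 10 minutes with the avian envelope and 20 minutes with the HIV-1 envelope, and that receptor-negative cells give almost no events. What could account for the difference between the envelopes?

Let's follow a particle. During maturation, protease frees mCherry inside it. Could the capsid trap the marker, so that we time uncoating instead? The core encloses only a minority of the virion's volume, so most mCherry lies outside it and escapes within seconds of a sufficiently large pore opening. Trapping could leave a faint remnant, but would have to retain most of the signal to delay scoring. Both envelopes also sit on the same core.

Next, our particle waits in the cold, bound but unable to fuse. After warming, it may enter an acidifying endosome. Could it go dark there without fusing? mCherry tolerates that acidity well, and the near absence of events on receptor-negative cells also argues against bleaching or spontaneous leakage.

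We can therefore read the difference as a real one in time to content release, most likely reflecting different triggers. The avian envelope is primed by its receptor and fires quickly once an endosome acidifies, which can happen within minutes. HIV-1 Env must engage CD4, recruit coreceptors and refold without an acid trigger, which plausibly takes longer. The twofold difference includes trafficking and depends on receptor density in these cells, so we would use timed inhibitor additions to locate the slow step.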